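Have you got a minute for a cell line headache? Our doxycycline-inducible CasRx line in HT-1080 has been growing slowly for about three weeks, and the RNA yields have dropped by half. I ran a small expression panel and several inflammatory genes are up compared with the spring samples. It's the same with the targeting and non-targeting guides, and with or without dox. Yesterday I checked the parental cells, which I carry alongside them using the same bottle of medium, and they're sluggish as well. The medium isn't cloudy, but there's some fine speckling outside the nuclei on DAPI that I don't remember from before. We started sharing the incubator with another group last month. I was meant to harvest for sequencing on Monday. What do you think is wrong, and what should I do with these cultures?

This sounds like mycoplasma. Extranuclear DAPI speckles, slow growth and inflammatory gene expression in clear medium all fit, and the sick parental cells argue against CasRx or dox. I'd postpone Monday's harvest, because infection would distort the transcriptome in ways your controls can't correct.

Test both lines today by PCR or a luminescence assay, using medium that has sat on dense cells for two to three days, with positive and negative controls. Meanwhile, quarantine the cultures, handle them last and stop using that bottle. Ask the other group to test too, without assuming they're the source.

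If it's positive, discard the cultures and opened reagents, and clean the hood, incubator and water bath. Thaw vials frozen before the incubator sharing began, and keep them separate until they test negative. Allow two to three weeks to recover, confirm induction and retest before harvesting. Check any stocks or RNA collected in the past month as well.

If the line is irreplaceable, treat with Plasmocin at 25 micrograms per ml for two weeks, then retest after two weeks without it. Pen/strep won't clear it.

If it's negative, confirm with a second method, then try fresh medium with another serum lot and check the incubator's CO2 and temperature independently.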